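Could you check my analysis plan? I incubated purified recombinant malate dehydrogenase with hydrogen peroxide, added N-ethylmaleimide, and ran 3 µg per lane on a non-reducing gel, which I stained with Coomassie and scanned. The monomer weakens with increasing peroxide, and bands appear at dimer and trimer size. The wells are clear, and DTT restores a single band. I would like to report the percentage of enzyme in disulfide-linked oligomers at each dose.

Ordinary densitometry will answer this. A fading monomer becomes misleading when it is detected with an antibody, because reversible oxidation can hide protein from the antibody while it still migrates at monomer size. Such blots call for reduction after separation, on a diagonal gel. You used Coomassie on a pure protein, so there is no epitope to lose, and staining approximately follows protein mass.

Confirm with a short dilution series that your bands lie within the linear range of the stain and scanner. Subtract local background, then integrate the monomer, M, and all the oligomer bands together, H. Include any slightly shifted monomer in M, since an internal disulfide can change mobility. The percentage in oligomers is 100 × H/(H + M). Do not multiply the dimer signal by two, because the stain already counts both subunits.

Check that lane totals stay similar across doses, and plot the percentages from independent incubations. Show the DTT lanes as evidence that the links are reducible. You do not need a second dimension.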